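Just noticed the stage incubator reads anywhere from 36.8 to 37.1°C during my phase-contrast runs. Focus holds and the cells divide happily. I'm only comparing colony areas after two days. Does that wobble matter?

No, that wobble doesn't matter for comparing colony areas after two days. A range of 36.8 to 37.1°C is normal for a stage incubator as its heater cycles, and steady focus and healthy division are good signs that conditions are fine.

Carry on with the same settings. Where you can, put the conditions you're comparing on the same plate and vary their positions between repeats. Keep the humidity reservoir topped up and fill spare outer wells with sterile PBS, since evaporation over two days is more likely to affect growth than a few tenths of a degree.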